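Seeing Staphylococcus aureus grow overnight in a high dose of a flavonol, I'd have called the compound inactive. Yet some of these plant compounds stop growth at a quarter of a dose that fails. Clumping or precipitation may explain it, and finding the window takes a series of twofold dilutions.

My other reading was on gel films carrying nanoparticles of a barely soluble drug. Packing in more can reduce even the total mass released, probably because drug precipitates before it can leave the gel. So in both, a feeble output can come from oversupplying something that dissolves badly.

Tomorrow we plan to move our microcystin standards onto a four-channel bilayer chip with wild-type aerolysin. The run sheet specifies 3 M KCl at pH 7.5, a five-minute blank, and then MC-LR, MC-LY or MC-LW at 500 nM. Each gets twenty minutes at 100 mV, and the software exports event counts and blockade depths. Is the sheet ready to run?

It has hydrophobic analytes at a single concentration, with nothing lower for comparison. If the response turns downward somewhere, one point can't tell me which side I'm on. The 500 nM addition is my heavily loaded film, and countable events are the drug that gets out. A low count could persuade me that the chip is insensitive when its pores are simply occupied.

The resemblance doesn't give me a mechanism or a dose. For doses I have what is known in 4 M KCl, where aerolysin catches microcystins readily and releases them slowly. Too much gives two-level blockades that often stay put, even at 50 nM for MC-LY and MC-LW. Aromatic sticking or successive entry of two molecules may be responsible. At 3 M, I can only suspect the same.

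So the sheet needs revising. I'll start MC-LR at 50 nM and the other two at 25 nM, all at 160 mV, and also run half and a quarter of each concentration. I'll read raw traces before exporting counts. Stepped or stuck events will mean diluting and checking the voltage, while clean but rare ones will mean recording longer.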